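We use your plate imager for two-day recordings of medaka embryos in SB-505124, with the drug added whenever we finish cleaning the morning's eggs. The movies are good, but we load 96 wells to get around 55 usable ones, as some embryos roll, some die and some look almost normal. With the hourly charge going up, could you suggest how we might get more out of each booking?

The first thing to change is dosing at a fixed stage. Medaka given SB-505124 before blastula tend to disintegrate, while by gastrulation Nodal has already acted. Adding drug whenever cleaning ends could therefore explain the deaths and, on late days, the nearly normal embryos.

1. Hold cleaned eggs in plain medium and dose at blastula (stages 10 to 11), about six to eight hours after fertilization at 28 °C. Stage by eye and discard damaged or lagging eggs first.
2. Run a pilot off the imager, since the best dose may vary by strain. Compare 7.5 µM, half and double that, and your current dose at early and late blastula. Choose the combination giving the most living, affected embryos.
3. Remove the attachment filaments and seat eggs in snug agarose pockets or a little 0.5% low-melting agarose containing drug. If embryos still turn inside the chorion, the cause is probably the normal yolk contractions. Heptanol can suppress these, but needs its own toxicity control.
4. Use about 200 µL per well and a clear, gas-permeable seal. Deaths around the edge suggest evaporation, while dying controls across the plate suggest heat or handling.
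5. Treat about 130 embryos and, if you can spare the first hours of footage, load the healthiest 96 just before gastrulation.

Before rebooking, tally the failures in your existing movies by cause, well position and stage at dosing to see which fix matters most. Check when the phenotype becomes scorable too, since you may be able to trim a few hours. Defects are hard to see before late segmentation, so expect to record until about 45 hours after fertilization.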